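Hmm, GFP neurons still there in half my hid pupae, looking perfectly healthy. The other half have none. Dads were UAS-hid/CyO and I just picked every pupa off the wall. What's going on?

That's almost certainly just the balancer segregating. Half the offspring of a UAS-hid/CyO father get UAS-hid and lose the neurons, while the other half get CyO and keep them. Curly only shows in adult wings, so picking every pupa gives you exactly this split. Assuming the driver and GFP come from homozygous mothers, your ablation looks to be working well.

To confirm, let some pupae from the same cross eclose and check their brains. Curly flies should have the neurons and straight-winged flies should lack them. Raise them at 25°C, since Curly is harder to score at low temperatures. If the GFP is visible through the pupal case, sort the pupae first and let the two groups eclose separately. You can also PCR the carcasses for the transgene, using one primer in the vector so that you don't amplify endogenous hid.

For the next cross, rebalance UAS-hid over a CyO carrying Tubby or a fluorescent marker, and pick the pupae without that marker. Tubby is easiest because you can score it right on the vial wall. If you go fluorescent, RFP avoids confusion with your GFP neurons. Homozygous UAS-hid fathers are simpler still, so look for healthy straight-winged males in the stock. Ordinary TM6B won't do the job on its own, because it balances the third chromosome and your insertion is on the second.

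Avoid assigning genotype by whether the neurons are missing, since that would hide any incomplete ablation. The CyO siblings are handy staining controls, but for phenotypes I'd also cross the driver to the background strain, as balancers can have effects of their own. While you're collecting, pick white prepupae and note the time so that the groups are age matched.

Only if confirmed UAS-hid animals keep their neurons would I troubleshoot the killing, by raising them at 29°C or adding UAS-reaper.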